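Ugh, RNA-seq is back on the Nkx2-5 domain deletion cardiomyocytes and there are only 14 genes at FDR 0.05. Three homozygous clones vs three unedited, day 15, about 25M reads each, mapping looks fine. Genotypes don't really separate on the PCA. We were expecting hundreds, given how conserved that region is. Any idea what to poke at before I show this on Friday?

My best bet is that variation between differentiations is swamping a modest effect, which is common with three clones a side at day 15. Colour the PCA by batch and cTnT purity if you have it, then plot TNNT2, MYH6, MYH7, COL1A1 and AFP. If purity or maturity drives PC1, add one such covariate, provided it doesn't track genotype.

Before that, spend ten minutes viewing the reads across the deletion in all six samples. One swapped or mixed clone could erase the result. Check NKX2-5 expression while you're there. If it's raised in the mutants, extra protein might be partly compensating, so measure it with an antibody outside the deletion and, if it's about double or more, try deletion-over-null clones to bring the dose nearer normal.

Next, run gene set enrichment on the full ranked list and plot known targets such as NPPA, GJA5 and HEY2 by clone. A consistent shift suggests a real but underpowered effect. Tight replicates with fold changes near zero and normal NKX2-5 levels suggest that the region matters little at this stage, which is possible even when it's conserved.

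For Friday, show the genotype check, annotated PCA and target fold changes with confidence intervals, and say there is no large effect detectable at day 15. Don't loosen the FDR or buy more depth.

Next time, run three side-by-side differentiations per clone, measure purity, add a null as a benchmark and include day 30. Try the targets by qPCR before paying for more libraries.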